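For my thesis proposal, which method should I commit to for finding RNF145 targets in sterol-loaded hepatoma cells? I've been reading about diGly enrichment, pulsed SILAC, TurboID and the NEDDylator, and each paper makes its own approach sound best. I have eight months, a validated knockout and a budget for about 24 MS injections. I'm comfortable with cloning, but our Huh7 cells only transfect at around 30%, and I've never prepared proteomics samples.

I'd commit to pulsed SILAC in parental versus knockout cells. It measures what you care about, RNF145-dependent degradation, needs no transfection and involves no enrichment, so a facility can work from your frozen pellets.

I'd budget the injections this way:

- Use two for a pilot to check labeling and membrane protein coverage.
- Use 16 for two genotypes, two time points and four replicates, all sterol-loaded. Around 4 and 12 hours after switching to heavy medium is a reasonable start.
- Keep six for repeats or a rescue comparison.

Spend the first two months establishing conditions by immunoblot. Try overnight sterol depletion, then 2.5 µM 25-hydroxycholesterol with 25 µM cholesterol, using HMGCR as the benchmark. RNF145 overlaps with gp78 in degrading HMGCR, so a single knockout may show little. If so, deplete gp78 in both lines before spending anything on MS.

Run the screen in months three and four, adding heavy lysine and arginine with the sterols and looking for slower loss of light protein in the knockout. Use dialyzed, lipid-depleted serum and extra proline to limit arginine conversion. Ask for SDS lysis with S-Trap or SP3 cleanup, and check whether fractions count as injections.

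That leaves four months for cycloheximide chases, ubiquitination assays and lentiviral rescue with wild-type or RING-mutant RNF145, with and without sterols.

The alternatives suit different questions:

- DiGly enrichment is better for sites or nondegradative ubiquitination, but typically needs milligrams of protein and more practiced handling.
- TurboID is better for finding cofactors, but proximity doesn't establish that something is a substrate.
- The NEDDylator gets closer to direct substrates, but validating a multipass membrane fusion in stable lines could take half your time.

The main risk is missing scarce membrane proteins. If pilot coverage is poor, switch to label-free DIA on both genotypes with and without sterols, and use qPCR to exclude transcriptional effects. Name that as the fallback in your proposal.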